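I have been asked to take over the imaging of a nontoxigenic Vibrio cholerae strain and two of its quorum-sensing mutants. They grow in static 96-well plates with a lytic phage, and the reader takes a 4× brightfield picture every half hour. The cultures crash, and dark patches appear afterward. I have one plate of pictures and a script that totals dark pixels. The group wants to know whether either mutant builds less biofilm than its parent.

My instinct is to catch every faint colony, but overcounting is the greater danger. After lysis, matrix-poor strains can form big clumps that the parent lacks, making a defective mutant look normal. I will repeat the plate with a strain deleted for matrix synthesis, with and without phage. If its clumps are larger than mature parental colonies, I will set a maximum object area between them and apply it everywhere. In wells withheld from tuning, the infected null should score near zero while real colonies survive. If sizes overlap, I will stain the matrix instead.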